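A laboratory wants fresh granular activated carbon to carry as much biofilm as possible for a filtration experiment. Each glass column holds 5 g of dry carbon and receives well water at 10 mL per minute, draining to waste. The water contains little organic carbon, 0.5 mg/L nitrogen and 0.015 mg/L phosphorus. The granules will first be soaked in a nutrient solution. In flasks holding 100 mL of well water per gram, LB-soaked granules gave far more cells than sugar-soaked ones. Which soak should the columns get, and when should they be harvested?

First calculate how much nitrogen and phosphorus each gram will receive over the whole run, because that decides whether the flask result applies.

Cells need carbon, nitrogen and phosphorus in a molar ratio of roughly 100:10:1. Consuming 10 mg of substrate carbon therefore takes about 1.2 mg nitrogen and 0.26 mg phosphorus. This assumes complete consumption and probably overstates demand.

A flask supplies concentration × volume, here just 0.0015 mg phosphorus per gram. Growth on sugar stalls, while LB succeeds by bringing its own minerals. In a column, the volume keeps accumulating:

Supply per gram = concentration × flow × time ÷ dry carbon mass.

Eight days delivers 23 L per gram, carrying about 12 mg nitrogen and 0.35 mg phosphorus. Both cover demand. With minerals supplied, what matters is food that stays on the granules. Sucrose adsorbs strongly and can give several times more biofilm than LB, whereas acetate adsorbs poorly and glucose readily desorbs. The procedure follows from this.

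1. Shake each dry gram in 50 mL of sterile 0.48 g/L sucrose for 24 hours at room temperature.
2. Confirm uptake near 10 mg carbon per gram as the fall in dissolved organic carbon concentration × volume ÷ dry mass.
3. Rinse briefly, pack, and run the well water once-through, alongside an unloaded column.
4. Harvest around day eight, treating that timing as approximate.
5. Sonicate the granules identically, since one extraction may miss over half the cells, and count by flow cytometry per dry gram.

The preload is finite, so the gain fades within about two months. The early biofilm also has low diversity and generally fewer cells than a mature filter. Evidence across waters is thin. If supply falls far short in yours, raise the flow or compare both substrates in small flowing columns.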